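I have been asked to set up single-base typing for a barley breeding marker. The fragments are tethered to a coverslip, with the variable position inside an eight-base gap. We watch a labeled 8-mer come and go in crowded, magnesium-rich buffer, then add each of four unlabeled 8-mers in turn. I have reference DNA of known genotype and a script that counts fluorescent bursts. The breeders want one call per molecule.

My first thought is to reuse the burst counter, since an occupied gap admits no probe. But that ignores how long bursts last. At 100–600 nM, a complementary competitor can cut a bound probe's stay considerably, with no toehold built in. Counting arrivals would discard that part of the contrast.

So I need durations as well as frequencies. On the references, I will hold the probe at 100 nM and run 0, 100, 300 and 600 nM competitor, with separate matched and single-mismatch series. I will fit every dwell distribution, taking a population-weighted mean if two exponentials are needed. Not every lab sees shortening, so these fits are also my check that it happens here.

Shorter exposures should reveal whether brief bursts are slipping past me, and a closing run without competitor will test for lost sites.

Then I will pick the concentration that best separates match from mismatch in localizations per molecule, which capture both effects. The competitor leaving the fewest gives the base. I will drop sparsely sampled molecules and confirm the reference genotypes first.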